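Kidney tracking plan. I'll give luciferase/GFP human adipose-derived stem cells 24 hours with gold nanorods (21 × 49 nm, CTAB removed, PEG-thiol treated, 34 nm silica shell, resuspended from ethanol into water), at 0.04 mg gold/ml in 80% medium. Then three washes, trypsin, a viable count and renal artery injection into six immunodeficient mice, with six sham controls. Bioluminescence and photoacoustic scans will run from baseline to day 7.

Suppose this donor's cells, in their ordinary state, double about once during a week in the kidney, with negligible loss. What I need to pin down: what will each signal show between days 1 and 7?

We can draw two lines, one for living cells and one for gold. The luciferase gene is copied at division, assuming stable integration, so light follows viable cell number. The rods are only shared between daughters, so gold per cell falls while the total stays constant.

Now imagine our prediction fails although the shams and viable count looked fine. Working backwards, we reach labelling: cells could be alive yet no longer dividing, and neither check would notice. To flatten the light curve, the label would have to suppress division for most of the week. How likely is that? The main toxic ingredient, CTAB, has been removed, the gold is enclosed in silica, and the ethanol has been exchanged. The dose of 40 µg/ml is moderate, and 20% water for a day is a mild osmotic stress. Lasting arrest is unlikely, and a subtle change in differentiation would hardly affect these signals within a week.

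We might also lose photoacoustic signal if the rods clumped optically or reshaped under the laser. However, 34 nm shells keep the gold cores well apart even inside endosomes and help stabilise their shape, so we expect little drift at ordinary imaging energies.

Between days 1 and 7, then, bioluminescence should rise nearly twofold, roughly 1.8-fold if growth is steady. The baseline-subtracted photoacoustic signal over the whole kidney should stay about flat, with the shams at background in both. The light reports growth, while the photoacoustic signal reports where the gold remains.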